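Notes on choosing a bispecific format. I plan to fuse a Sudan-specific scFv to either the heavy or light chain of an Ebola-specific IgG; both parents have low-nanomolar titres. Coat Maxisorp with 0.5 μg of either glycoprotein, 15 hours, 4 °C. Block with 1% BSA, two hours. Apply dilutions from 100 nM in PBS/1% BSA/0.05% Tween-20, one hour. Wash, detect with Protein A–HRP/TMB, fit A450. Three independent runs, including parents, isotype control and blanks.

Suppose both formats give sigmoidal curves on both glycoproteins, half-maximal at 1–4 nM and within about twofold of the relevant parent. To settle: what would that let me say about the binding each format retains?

Protein A reports Fc held on the plate, so signal on Ebola glycoprotein reflects the IgG arms and signal on Sudan glycoprotein reflects the attached scFv. The parents will reveal any cross-reactivity, and flat isotype and blank wells would argue against general stickiness. Protein A can also bind some VH3 domains, but that would mainly alter plateau height, and I am comparing midpoints.

Could bivalent binding to a dense coat hide a weakened site? It could mask some loss of intrinsic affinity, so these midpoints are apparent EC50s. However, both formats carry two sites per antigen, as an IgG does, and my question is whether the assembled molecule still binds well. A twofold difference is close to ordinary ELISA variation and gives no basis for ranking them. Each well holds one antigen, so the claim covers each specificity separately.

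I could say that both the heavy-chain and light-chain fusions retain binding to both glycoproteins, with low-nanomolar apparent potency comparable to the parents. Either format can go forward to neutralisation testing.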